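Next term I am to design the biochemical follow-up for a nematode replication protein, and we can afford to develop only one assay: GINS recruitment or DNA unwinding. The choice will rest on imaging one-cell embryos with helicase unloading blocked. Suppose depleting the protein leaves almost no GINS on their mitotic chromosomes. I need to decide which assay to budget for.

I should postpone the purchase until I have followed GINS from meiosis II to mitosis within individual embryos. In C. elegans, depletion of the activator SLD-2 permits early recruitment yet can leave mitosis similarly blank.

If the signal comes and goes, I will try reading it on the condensed chromosomes of early S phase. Persistent GINS with late decondensation, bound CDC-45 and low EdU would justify the unwinding assay. I will fund the recruitment assay only if GINS is missing from the outset despite normal licensing.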